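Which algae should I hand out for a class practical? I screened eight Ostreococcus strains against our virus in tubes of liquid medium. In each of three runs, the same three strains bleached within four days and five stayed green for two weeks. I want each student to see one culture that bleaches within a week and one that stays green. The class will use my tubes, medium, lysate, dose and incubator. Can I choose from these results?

Pick the strain that bleached most consistently and the one that stayed closest to its uninfected control. Your screen already measures what you need.

Extra testing becomes necessary when someone uses green tubes to conclude that a virus cannot lyse those strains. Lysis depends on assay format, and a strain that survives in liquid sometimes clears in soft agarose. A general statement of host range therefore calls for both assays.

Your students, however, will use the same tubes, medium, lysate, dose and incubator as you did. You are predicting a liquid result from repeated runs of that very liquid assay, so no change of format is involved. Whatever these strains might do on a plate, it would not alter your choice, and there is no reason to pour any.

Grow the starters as you did before, dispense them at the same density, and give each group an uninfected tube of each strain for comparison. On the handout, describe the outcomes as lysis and no detected lysis under the class conditions.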